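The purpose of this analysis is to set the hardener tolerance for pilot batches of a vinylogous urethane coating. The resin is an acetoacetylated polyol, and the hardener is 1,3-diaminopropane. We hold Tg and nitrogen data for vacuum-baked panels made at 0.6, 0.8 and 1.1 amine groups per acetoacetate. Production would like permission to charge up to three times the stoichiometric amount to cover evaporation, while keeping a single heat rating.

The specification will provisionally be 1.0–1.2 amine groups per acetoacetate. We cannot extend the rating upward, because Tg is expected to decline with excess hardener, although longer diamines give a plateau. The probable cause is that singly bound diaminopropane closes onto its own enamine, occupying the site as a six-membered aminal that neither crosslinks nor bakes out. To set the upper limit, we will measure Tg and rubbery modulus at closely spaced feeds from 1 to 3. Batch release will use those properties, since an overdosed panel can still show ideal nitrogen content.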